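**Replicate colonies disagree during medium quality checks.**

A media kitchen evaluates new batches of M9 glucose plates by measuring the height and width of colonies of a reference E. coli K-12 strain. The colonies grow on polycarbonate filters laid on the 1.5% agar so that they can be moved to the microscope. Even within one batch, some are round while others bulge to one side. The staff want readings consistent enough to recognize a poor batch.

**Replace the reference strain with a ΔfliC derivative.** This removes flagellin and addresses the leading suspect, which is cells moving on the filter. Agar at 1.5% prevents swimming through the gel, but it does not hold cells that sit on a membrane above it. Their movement, possibly through surface liquid, gives each colony a different outline and can obscure differences between batches.

Do not go on to remove *flu*, *fimA* or matrix genes. Phase-variable adhesins can remain without spoiling reproducibility, and deleting them may itself reshape colonies.

**Confirm the diagnosis on your material.** The remedy rests on qualitative evidence for K-12 on PVDF, so its benefit on polycarbonate needs checking. It is also unknown whether drying or switching membranes would be enough. Take the old strain and the derivative through these steps together.

1. Use a constitutive fluorescent marker on the chromosome of each strain.
2. After five hours in LB, transfer at about 1:5,000 to M9 containing 0.5% glucose.
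3. Shake for 16–22 hours at 37°C, diluting again whenever needed to hold OD600 under 0.6.
4. Collect cells on your usual sterile filters, and include 0.45 µm PVDF as a reference. Use the microscope to select a dilution that leaves single founders far apart.
5. Set the filters face up on the agar at once and incubate at 37°C. Keep the fill constant, for example 8 mL per 35 mm dish.
6. At 24 hours, look for circular edges, equal profiles along different directions, and agreement among independent cultures.

**Resume batch testing if the derivative passes.** Record slopes along with height and width. Read every plate at the same age, because growth becomes linear at roughly 24–32 hours. Use the outer contour, since the oxygen-starved core fluoresces poorly. Keep a flagellated strain for any check involving motility or flagella-dependent architecture.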